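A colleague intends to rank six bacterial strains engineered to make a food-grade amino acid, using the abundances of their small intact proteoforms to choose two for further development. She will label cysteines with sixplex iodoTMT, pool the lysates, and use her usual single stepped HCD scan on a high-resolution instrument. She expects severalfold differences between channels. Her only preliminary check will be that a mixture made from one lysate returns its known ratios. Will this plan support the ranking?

Each abundance profile comes from six reporters shed by a proteoform's tagged cysteines. For small E. coli proteoforms spread eightfold across channels, stepped HCD delivers all six for only about a quarter of cysteine-containing identifications. The survivors look accurate, so her check could pass while the ranking rests on little. Separate scans double the quantified set in such samples, for about 30% fewer identifications.

She should start with 25% CID for sequence plus 80% HCD for reporters, run one realistic pool both ways, and rank the strains using whichever gives more complete profiles.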